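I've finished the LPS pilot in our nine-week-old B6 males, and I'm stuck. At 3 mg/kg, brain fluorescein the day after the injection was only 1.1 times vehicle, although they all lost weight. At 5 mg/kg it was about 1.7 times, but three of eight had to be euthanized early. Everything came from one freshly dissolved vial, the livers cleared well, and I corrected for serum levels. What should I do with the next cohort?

I'd switch to 2 mg/kg i.p. on two consecutive evenings rather than hunt for a single dose between 3 and 5, where leak and lethality probably overlap. Repeating a lower dose can give consistent leak with few losses. Results vary between labs, so confirm protocol coverage and check leak and survival in a small group first.

1. Pilot four or five mice plus time-matched vehicle controls, using single-use aliquots of the same lot.
2. Inject one hour after lights-off (ZT13) under red light, since morning dosing may give little leak. Give tracer 24 hours after the second dose.
3. Give both groups warmed subcutaneous saline, softened food on the floor and a partly warmed cage, since hypothermia and dehydration contribute to losses.
4. Check temperature and clinical score before each injection and overnight, with stopping criteria agreed beforehand.
5. Keep tracer circulation time fixed, and examine brain and serum values separately. LPS slows renal fluorescein clearance, so high terminal serum levels can pull the ratio down. Check your existing 3 mg/kg data for this too.

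If repeated dosing is tolerated but the leak stays small, check lighting and timing, then read regions separately, since whole-brain homogenate dilutes regional leakage. IgG or fibrinogen staining can locate larger breaches but may miss small-molecule leak. A harsher fallback is 3 mg/kg at 0, 6 and 24 hours, with tracer at about 28 hours.

Avoid powering the next study on that 1.7-fold result, because five survivors give you a shaky estimate.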